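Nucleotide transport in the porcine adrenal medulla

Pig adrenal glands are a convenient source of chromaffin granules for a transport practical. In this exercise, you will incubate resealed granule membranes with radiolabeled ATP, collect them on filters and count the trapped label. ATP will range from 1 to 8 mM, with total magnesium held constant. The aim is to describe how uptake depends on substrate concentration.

In bovine vesicles at fixed magnesium, the chloride optimum climbs from roughly 5 to 20 mM across this ATP range, so a single buffer distorts the substrate curve. Check whether pig membranes behave likewise. At 1 and 8 mM ATP, assay triplicates at 0, 2, 5, 10, 20, 50 and 100 mM chloride, subtracting blanks containing 1 µM concanamycin B. Balance salts with potassium acetate and regenerate ATP with creatine phosphate and creatine kinase, avoiding inhibitory phosphoenolpyruvate, sulfate and phosphate. Keep one chloride level if both curves show clear, near-peak uptake there. Otherwise, tune it for each ATP concentration.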